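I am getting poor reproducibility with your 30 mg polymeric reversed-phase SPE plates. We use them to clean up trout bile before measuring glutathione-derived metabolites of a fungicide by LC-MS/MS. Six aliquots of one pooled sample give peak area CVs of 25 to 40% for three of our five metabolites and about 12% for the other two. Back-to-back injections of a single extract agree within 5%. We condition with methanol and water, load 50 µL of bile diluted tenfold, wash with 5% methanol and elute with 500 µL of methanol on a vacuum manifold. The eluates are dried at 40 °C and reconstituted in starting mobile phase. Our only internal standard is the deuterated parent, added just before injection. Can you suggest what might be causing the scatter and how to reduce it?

The likeliest cause is variable SPE loss of the three metabolites, especially if they are your most polar. Your injections are fine, and a standard added last cannot correct extraction losses.

- Ionised conjugates can break through during loading or washing. Dilute the bile in 1% formic acid, spin it, load at about 1 mL/min or slower, and wash with 0.1% aqueous formic acid.
- Elution may be incomplete. Try two 500 µL portions of 80% methanol, soaking for a minute each.
- Drying can cause oxidation or poor redissolution. Use nitrogen at 30 °C, stop short of dryness, and make up to a fixed volume with thorough mixing.
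- Bile acids may suppress ionisation differently in each extract, which repeat injections would not reveal. Adjust the gradient to separate them from your analytes.

To distinguish these, run three aliquots and analyse the load, wash, eluate and a second elution separately. Split each eluate, drying half and simply diluting the rest. Analyte in the wrong fraction locates an SPE loss, a lower dilution-corrected response after drying implicates evaporation, and a higher corrected response on further dilution indicates suppression.

Add your internal standard before extraction, ideally alongside a labelled or analogous conjugate, since the parent behaves differently. If scatter persists and sensitivity allows, dilute the bile 100-fold, centrifuge and inject against matrix-matched standards.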